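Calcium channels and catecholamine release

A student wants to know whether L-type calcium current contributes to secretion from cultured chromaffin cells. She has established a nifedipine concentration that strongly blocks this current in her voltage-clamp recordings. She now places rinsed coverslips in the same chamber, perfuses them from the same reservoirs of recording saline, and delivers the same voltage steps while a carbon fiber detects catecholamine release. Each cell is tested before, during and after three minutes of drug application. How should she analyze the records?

Secretion is being measured in the very solution in which block was established. The delivery and voltage protocol also match, so the student's calibration applies directly.

Matters would be different if she had added the drug to culture medium. A blocker can lose much of its effect there within minutes, even without serum, and unchanged secretion might then mean only that the channels were still conducting. She would have to test medium-incubated drug on voltage-clamped cells before choosing a dose. Here the drug never meets medium, and she can keep her established concentration.

The analysis proceeds as usual. Integrate the amperometric current over an equal window for each stimulus to obtain the charge, and calculate percentage inhibition for each cell as 100 × (1 − charge with drug / charge before drug). Use washout and time-matched vehicle controls to distinguish inhibition from rundown, and summarize across independent preparations with a confidence interval. A reversible fall supports a contribution from L-type current. A narrow interval around zero argues against a substantial contribution under this stimulus.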